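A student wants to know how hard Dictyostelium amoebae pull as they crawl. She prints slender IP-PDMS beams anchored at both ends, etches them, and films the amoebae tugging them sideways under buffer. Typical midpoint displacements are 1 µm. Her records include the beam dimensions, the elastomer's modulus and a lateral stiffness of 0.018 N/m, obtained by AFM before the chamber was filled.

**1. Most people would first multiply 0.018 N/m by 1 µm and report 18 nN. What is wrong with that?**

The stiffness belongs to a beam in air. Simply submerging a slender IP-PDMS beam can leave it with about a sixth of its stiffness, after which warmth or two days in medium makes little difference. Her provisional answer is therefore 3 nN. The ratio is known for only one material, shape and etch, so she needs her own wet measurement.

**2. Could she calculate the stiffness instead?**

No, because that would probably understate the force. A wet beam can be about eight times stiffer than 192EI/L³ predicts, and three times stiffer than finite elements without prestress predict. Tension from shrinkage is a possible, untested reason. Nor should she multiply a measured stiffness by a large-deflection factor for untensioned beams, which exaggerates stiffening when tension dominates.

**3. What should she do at the bench?**

She should print beams near the substrate's edge and mount it at 90°, so that the AFM pushes across their thin width. She needs a calibrated tipless cantilever with stiffness k_c within threefold of the expected 0.003 N/m.

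Under buffer, she records slow force curves on rigid substrate and at midspan. Dividing the rigid slope by the beam slope gives S, and k = k_c/[(S − 1)cos²θ], where θ is the cantilever tilt. She repeats this at assay temperature over the assay's duration, covering the amoebae's full range of deflections. If the curve bends, she reads forces directly from it.

Otherwise, she uses F = kδ, with midspan deflection δ measured live, since fixing and drying distort beams. Contacts can be treated as point loads, but those nearer an anchor need the higher local stiffness. Each beam must carry one amoeba and spring back when it leaves.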